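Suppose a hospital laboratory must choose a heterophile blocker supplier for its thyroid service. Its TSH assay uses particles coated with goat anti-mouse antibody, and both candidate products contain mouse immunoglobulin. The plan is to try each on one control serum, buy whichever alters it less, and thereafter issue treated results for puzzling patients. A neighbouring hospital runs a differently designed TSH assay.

**1. Why is one control inadequate?**

Blockers can create false highs in some sera while sparing most. Scantibodies tubes do this on the Beckman DxI 800 luteinizing hormone assay: among children with clinically discordant readings, roughly a quarter of sera at least double, some tenfold or more, while barely changing on the Roche Cobas e601. TSH might be vulnerable too.

**2. How should the products be compared?**

Split 12 to 15 leftover low-TSH sera, including unsuspicious ones. Measure each after one hour with each blocker and one hour in a plain tube. Repeat any doubling. Whether or not the anti-mouse coating is responsible, one serum that repeatably doubles only with blocker means that product's values cannot count as corrected.

**3. What should the service adopt?**

Given the anti-mouse component, send puzzling sera to the neighbouring hospital first. When blocking, measure untreated and treated aliquots on both platforms, comparing individually and allowing for their usual offset. Buy only a product that passes the screen, and still withhold every raised result until the other platform confirms it.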